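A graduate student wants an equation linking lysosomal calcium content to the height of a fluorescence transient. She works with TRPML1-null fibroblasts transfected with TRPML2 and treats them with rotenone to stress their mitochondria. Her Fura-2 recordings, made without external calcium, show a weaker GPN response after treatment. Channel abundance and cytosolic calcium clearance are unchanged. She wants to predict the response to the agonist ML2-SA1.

An agonist peak reflects release outrunning clearance, and release is roughly proportional to NPD: channel number, open probability and driving force. With N fixed, dividing treated by control gives:

Release ratio = P ratio × D ratio.

For oxidized TRPML1, P can rise enough to outweigh falling D, so GPN and agonist peaks diverge. Her channel is TRPML2, which oxidants do not sensitize. The P ratio is therefore about one, leaving release to follow D. She should predict a smaller peak and measure its size, since GPN only approximates store content.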